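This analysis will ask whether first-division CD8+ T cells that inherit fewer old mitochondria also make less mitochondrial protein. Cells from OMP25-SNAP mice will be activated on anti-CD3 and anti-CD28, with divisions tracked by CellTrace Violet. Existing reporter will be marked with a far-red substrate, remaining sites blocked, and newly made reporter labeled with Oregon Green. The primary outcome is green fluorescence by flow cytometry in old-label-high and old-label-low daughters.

The primary outcome will be acquired immediately after washing, without the customary 37°C dye washout. Autophagy removes green signal over roughly 30 minutes to two hours in warm cells, fastest in old-label-low daughters. Even an identically timed rest would therefore understate their synthesis.

After 30 minutes in 5 µM Oregon Green at 37°C, cells will receive three cold washes and travel to the cytometer on ice. Parallel aliquots will return to 37°C with 20 nM bafilomycin A or vehicle for readings at 30, 60 and 120 minutes.

Within each division and old-label gate, S(t) will be median fluorescence minus that of time-matched tag-negative cells. We will report S(0) as estimated synthesis and S(t)/S(0) as retention. A dim population that emerges during incubation and shrinks with bafilomycin will be attributed to clearance.

Cold handling is a reasoned precaution, so we will verify that initial staining clearly exceeds tag-negative and freshly blocked controls, adding washes otherwise. Our report will acknowledge that S(0) still reflects earlier turnover.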